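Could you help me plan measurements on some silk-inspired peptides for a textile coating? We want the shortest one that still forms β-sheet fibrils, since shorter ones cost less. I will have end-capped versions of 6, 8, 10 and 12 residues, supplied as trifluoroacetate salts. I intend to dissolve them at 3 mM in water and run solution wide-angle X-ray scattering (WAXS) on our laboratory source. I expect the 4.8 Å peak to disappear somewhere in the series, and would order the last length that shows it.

A hasty cutoff at the last 4.8 Å peak could have you buying a longer peptide than you need. End-capped semenogelin I fragments of about 7–9 residues, near 2 mM and pH 8, can form β-sheet fibrils that show a peak near 6 Å and none apparent at 4.8 Å on a laboratory instrument. Trusting that absence can overestimate the minimum length by about three residues. Your family may behave differently, so check it this way.

1. Exchange trifluoroacetate for chloride in all four peptides. Trifluoroacetate obscures the amide I infrared region, which will decide the secondary structure.

2. Make one D₂O preparation of each peptide and split it for infrared and WAXS on the same day. This is the step to protect, because it matches concentration, acidity, counterion and age. Separately made samples could really differ in structure. Make sure aggregates are in the beam.

3. Establish fibrils by cryo-electron microscopy or small-angle scattering. Neither gives secondary structure, although a shortened sheet former that still makes fibrils most likely still has sheets.

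4. Read the infrared spectrum. A strong, narrow band near 1620 cm⁻¹ indicates β-sheets, even with signals at 1640–1660 cm⁻¹ beside it. Less extended sheets can absorb at 1630–1635 cm⁻¹ instead.

5. Convert WAXS peaks with d = 2π/q. Look near 1.31 Å⁻¹ for 4.8 Å and near 1.05 Å⁻¹ for 6 Å. A strand peak remains good evidence of sheets. If it appears now after being absent from a run in ordinary water, suspect preparation or weak signal.

6. Describe samples with fibrils and the band, but no strand peak, as β-sheet fibrils with no detectable 4.8 Å reflection. Sheet stacking is only a tentative assignment for a 6 Å peak, which could come from another spacing or a coexisting crystalline form.

Order the shortest peptide that gives both fibrils and the infrared sheet band.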